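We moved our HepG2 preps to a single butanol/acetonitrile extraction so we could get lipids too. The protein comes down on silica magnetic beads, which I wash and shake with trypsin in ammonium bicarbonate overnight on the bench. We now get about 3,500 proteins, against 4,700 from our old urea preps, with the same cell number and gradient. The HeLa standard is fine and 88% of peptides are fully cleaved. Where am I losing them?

Most likely they are still on the beads. The solvent leaves protein as a tight aggregate, and bicarbonate at room temperature probably does little to open it up, even overnight. Your 88% only describes the peptides that were released, so it can look good while much of the protein goes undigested.

To check, rinse some digested beads, heat them in reducing SDS sample buffer at 95 °C for 10 minutes, and run a gel beside an equal share of undigested beads. Substantial protein beyond the trypsin band points to incomplete digestion.

Next time, keep the beads from drying and digest hot with a heat-stable rapid trypsin. Per 100 µg of protein, add 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Shake at 60 °C and 1,000 rpm with enzyme at 1:10 for 40 minutes, or 1:25 for an hour. Take off the digest, add 50 µL of 2.5% TFA and desalt.

With ordinary trypsin, which may not tolerate 60 °C, try resuspending the beads in 1% sodium deoxycholate in 100 mM Tris pH 8.5, with 10 mM TCEP and 40 mM chloroacetamide. Heat at 95 °C for 5 to 10 minutes, then bath sonicate until the clumps are gone. Cool, add Lys-C at 1:100 and trypsin at 1:50, and digest overnight at 37 °C and 1,000 rpm. Take the digest off the beads before acidifying to 1% TFA, then spin out the deoxycholate and desalt. If you prefer urea, disperse the beads in 8 M and dilute below 2 M for trypsin.

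If the digested beads are clean, the next suspect is peptides sticking to bare silica, which that gel will miss. Rinse with 2% DMSO and then 0.1% TFA, and see whether the rinses contain much peptide. If so, pool them with the digest or switch to carboxylate beads.

Less likely is incomplete capture, which you can check by running the dried extract and washes on the same gel. If protein shows up, remove more PBS before extraction, keep the solvent at 80% or above, and spin before using the magnet.

Compare old and new conditions on one split extract at equal peptide loads, since equal cell numbers can hide a lower yield. Judge by identifications, coverage and CVs ahead of missed cleavages. If the gap persists, dissolve the precipitate in 5% SDS and use an S-Trap, which still lets you keep the lipids.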